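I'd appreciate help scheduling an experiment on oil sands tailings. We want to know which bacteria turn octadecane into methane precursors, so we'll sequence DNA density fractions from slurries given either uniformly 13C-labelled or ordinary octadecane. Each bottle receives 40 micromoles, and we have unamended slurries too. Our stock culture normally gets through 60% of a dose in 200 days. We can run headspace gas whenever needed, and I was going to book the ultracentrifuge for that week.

Hold off on the booking and let each treatment's methane decide when it ends. Fully labelled long-chain alkanes may be degraded many weeks later than ordinary ones, despite carbon's small kinetic isotope effect. On day 200 you could be comparing well-grown controls with slurries that have barely made any heavy DNA.

1. Set a common endpoint. Octadecane yields 13.75 moles of methane per mole, so your dose can give 550 micromoles. Sixty percent is 330 micromoles above the unamended slurries.
2. Check gas fortnightly, then weekly once it climbs. Pellet and freeze each treatment at that endpoint, even if the other is far behind.
3. Keep incubator space for about 400 days, and run the gradients once both sets are frozen.
4. Accept candidates only if they are enriched in heavy fractions relative to controls at equal conversion. Avoid waiting for the plateau, when cross-feeding spreads the label.

The warning rests on limited experience with hexadecane, so it is only a likely risk for octadecane. Overlaying your two gas curves will show whether it applies.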